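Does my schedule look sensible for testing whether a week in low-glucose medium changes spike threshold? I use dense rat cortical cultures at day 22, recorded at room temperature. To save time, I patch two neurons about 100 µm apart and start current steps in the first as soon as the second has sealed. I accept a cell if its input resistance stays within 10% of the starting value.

Add a ten-minute pause after the second seal, and never shorten it below five. Landing that pipette is a mechanical stimulus whose calcium wave can reach your first neuron and lower its threshold by a couple of millivolts for minutes. Input resistance stays put, so affected cells would pass your test.

Begin the pause again whenever you make another approach, and match it between media. Take no data from either neuron until it ends, including cell-attached spike counts. The timing is approximate, so verify in a few pairs that the first cell returns to its rested, pre-approach threshold.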